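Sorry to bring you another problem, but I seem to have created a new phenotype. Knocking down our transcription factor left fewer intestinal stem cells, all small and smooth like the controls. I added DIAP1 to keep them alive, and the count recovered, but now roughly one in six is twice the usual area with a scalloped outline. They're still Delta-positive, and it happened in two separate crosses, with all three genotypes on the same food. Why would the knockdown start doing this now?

I'd suspect DIAP1 itself. It can enlarge intestinal stem cells on its own, and larger cells tend to be more convoluted, which could explain both changes. Alternatively, the knockdown was doing this all along, but the affected cells died before you could see them.

To check, run DIAP1 without the hairpin alongside your three genotypes, balancing UAS number with UAS-lacZ. Compare the fraction of large cells per gut, since averages will blur one in six, and compare outlines between cells of similar area. If both DIAP1 groups look alike, you can't attribute this to the knockdown. If the combination exceeds DIAP1 alone, confirm with a second hairpin and p35, including p35 alone.

In the same guts, check pH3, DNA content, Pdm1 and a membrane marker. Polyploid, Pdm1-positive cells suggest differentiation despite retaining Delta, two nuclei within one membrane suggest failed cytokinesis, and single diploid nuclei without mitoses suggest arrest. The membrane also exposes touching cells scored as one.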